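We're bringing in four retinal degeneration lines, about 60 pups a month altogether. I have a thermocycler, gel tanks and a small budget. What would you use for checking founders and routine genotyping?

I'd use ear punches, HotSHOT extraction and ordinary PCR. Heat each punch in 75 µl of 25 mM NaOH with 0.2 mM EDTA at 95°C for 30 minutes, then neutralise with 75 µl of 40 mM Tris-HCl. Use 1 µl per 12 µl reaction, following the supplier's protocol, alongside wild-type, heterozygous, mutant and water controls.

A 2% gel resolves most products. Point mutations and tiny deletions usually need a restriction digest or allele-specific primers. Outsourcing is worthwhile if one assay stays temperamental.

For founders, confirm each mutation by Sanger sequencing, or transgene-specific PCR where appropriate. Also screen for stray rd1 and rd8 (common in C57BL/6N), and type Rpe65 Leu450Met, which alters light damage susceptibility. If one line is rd6, sequence Pde6b exon 13 too, since stray rd10 escapes the rd1 assay and greatly speeds degeneration in homozygotes. Freeze spare founder DNA as your permanent controls.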